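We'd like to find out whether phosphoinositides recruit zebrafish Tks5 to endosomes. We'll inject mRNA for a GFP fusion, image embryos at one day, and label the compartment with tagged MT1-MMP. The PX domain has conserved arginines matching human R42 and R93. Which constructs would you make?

You'll be picking residues by homology to remove a single interaction. Interactions often share a surface, so you may remove two and attribute both effects to one. HIV integrase mutants meant to lose RNA binding, for instance, also lose a host protein partner, which weakens the case for RNA.

Your second interaction could be with the compartment label itself, in which case a combined mutant would overstate the need for lipids.

In human TKS5, the double mutant loses two separable functions: R42A eliminates detectable lipid binding but largely spares MT1-MMP association and recruitment, while R93A has the opposite pattern. For fish, that's only a suspicion. Make each equivalent substitution separately, and test both lipid binding and co-immunoprecipitation with MT1-MMP. Attribute reduced endosomal intensity to lipids only in a mutant that loses lipid binding and keeps its partner.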